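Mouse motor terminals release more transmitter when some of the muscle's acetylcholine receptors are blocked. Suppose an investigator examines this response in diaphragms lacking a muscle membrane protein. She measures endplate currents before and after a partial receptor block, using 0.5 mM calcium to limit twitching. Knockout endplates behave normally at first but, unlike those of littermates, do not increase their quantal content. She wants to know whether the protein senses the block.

The calcium chosen to quiet the muscle is well below its physiological level. At fly junctions, disrupting a muscle gene can abolish compensation in such saline while sparing it at 1.5 mM. That evidence concerns one pathway and may not extend to mice, but it means a missing response need not imply a missing sensor.

To check, the investigator repeats the measurements in both genotypes at about 1.5 mM, leaving magnesium alone. She uses voltage clamp and controls movement in the same way at both concentrations, for example with cut fibers. Mean evoked endplate current divided by mean miniature current gives quantal content, which should rise by half if miniatures fall by a third and compensation is complete.

She then varies the two phases separately, applying the antagonist in low calcium and recording immediately after raising calcium, with the antagonist still present. Full compensation favors working detection and calcium-sensitive expression, although very rapid induction during the exchange remains possible. Persistent failure alongside responsive littermates shows a requirement across the tested range without proving a sensing role.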